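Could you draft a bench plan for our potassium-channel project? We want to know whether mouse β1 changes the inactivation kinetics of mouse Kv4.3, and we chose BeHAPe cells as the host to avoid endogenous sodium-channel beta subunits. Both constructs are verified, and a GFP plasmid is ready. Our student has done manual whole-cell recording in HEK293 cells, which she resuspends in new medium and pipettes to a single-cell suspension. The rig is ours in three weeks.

Her preparation needs to change, whichever channel you express. BeHAPe membranes form blebs in response to fresh medium and pipetting shear, and she may get no gigaohm seals at all. Expect this in the β1 group too. The two changes that matter most are conditioned medium and gentle dispersal.

1. Begin today by growing BeHAPe cells to confluence in IMDM with 10% serum. Culture them for a further week, then collect the medium, filter it at 0.22 µm and refrigerate it at 4°C.
2. Meanwhile, sort the larger, diploid cells by forward and side scatter. Do not use Hoechst, which is toxic to them.
3. Reverse-transfect with your constructs and GFP. Roughly 30% of cells should turn green.
4. After 24 hours, on the day before recording, detach them with Versene. Use conditioned medium for both washing and resuspension.
5. Put the suspension through a 10 µm nylon mesh at once, and keep any later pipetting slow and brief. Pores about one cell wide do the separating, whereas a 35–40 µm strainer passes clusters.
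6. Seed several 35 mm tissue-culture dishes in conditioned medium, trying a few dilutions so that cells remain isolated overnight.
7. Record 12–16 hours later, or at most 24, within 36–48 hours of transfection.
8. Change only one dish at a time to bath solution. She has about 30 minutes to seal, stabilize and record.
9. Pick smooth cells of similar brightness. If most have blebs, review the medium, pipetting and time in bath.

These precautions give partial relief and come from one laboratory's qualitative experience with sodium-channel recording. Versene and overnight recovery are working practice, without a reported comparison against alternatives. Use her first session to count successful seals and set current limits suitable for Kv4.3.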